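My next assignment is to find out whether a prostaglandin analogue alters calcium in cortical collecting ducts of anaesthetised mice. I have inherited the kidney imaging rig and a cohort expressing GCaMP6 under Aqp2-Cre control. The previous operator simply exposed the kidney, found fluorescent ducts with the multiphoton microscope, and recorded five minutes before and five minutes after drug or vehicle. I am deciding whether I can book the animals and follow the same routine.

These mice make their own calcium indicator in the principal cells I want to measure. Labelling becomes an obstacle when a mouse has no reporter and Rhod-2 AM is put under the capsule, which leaves collecting ducts nearly blank and makes micropuncture necessary. I have no dye to deliver, so puncturing tubules would only risk injury. I can follow the inherited routine.

I will stabilise the kidney, pick fluorescent ducts with branching and cobblestone epithelium, and acquire at about 1 Hz. The matched five-minute windows already let me see any spontaneous activity before dosing. After subtracting background, I will divide each trace by its resting level between peaks, then work out how mean signal and peak frequency change. Each mouse will contribute one value per measure to the comparison with vehicle.

As usual, I will note luminal diameter in case the analogue alters flow, and close with local ATP to check that quiet cells can respond. I will book the animals.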